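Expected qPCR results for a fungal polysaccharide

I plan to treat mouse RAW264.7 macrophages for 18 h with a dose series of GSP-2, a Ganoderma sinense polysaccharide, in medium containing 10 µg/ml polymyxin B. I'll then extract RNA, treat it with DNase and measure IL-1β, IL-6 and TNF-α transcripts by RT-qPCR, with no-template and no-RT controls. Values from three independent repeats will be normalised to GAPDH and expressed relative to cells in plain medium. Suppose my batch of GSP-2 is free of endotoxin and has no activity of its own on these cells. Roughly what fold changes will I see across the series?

Relative RT-qPCR compares each GAPDH-normalised transcript with its level in the reference cells, so anything that leaves expression unchanged reads as 1. Polymyxin B binds the lipid A of endotoxin and blocks its stimulation of TLR4. It is present in your treated wells and absent from the plain-medium reference, so any effect of its own would shift every dose equally. At 10 µg/ml, however, RAW264.7 cells generally tolerate it well, with little effect on these transcripts.

You should therefore see roughly 1-fold for IL-1β, IL-6 and TNF-α at every dose, with no trend. Scatter of roughly 0.5- to 2-fold is ordinary, and IL-6 and IL-1β will be noisiest because their resting levels are very low.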